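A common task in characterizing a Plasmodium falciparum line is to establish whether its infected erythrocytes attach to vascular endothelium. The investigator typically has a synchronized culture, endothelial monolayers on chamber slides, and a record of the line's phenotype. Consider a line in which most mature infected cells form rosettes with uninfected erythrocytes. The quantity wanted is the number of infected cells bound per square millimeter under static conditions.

Add the parasites as unpurified rings and coculture overnight in heparin-free medium, so that they touch the endothelium before rosettes form. Starting with trophozoites can miss binding, probably because rosettes shield them, and purifying them only makes them aggregate with one another.

The resulting adhesion is weak, so do not rinse. Support the slide face down in warm, bicarbonate-free RPMI for 30 minutes, letting unbound cells fall away before fixation.

Evidence is limited and laboratories disagree. Test your line from both stages, alongside identically washed binding and nonbinding controls.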